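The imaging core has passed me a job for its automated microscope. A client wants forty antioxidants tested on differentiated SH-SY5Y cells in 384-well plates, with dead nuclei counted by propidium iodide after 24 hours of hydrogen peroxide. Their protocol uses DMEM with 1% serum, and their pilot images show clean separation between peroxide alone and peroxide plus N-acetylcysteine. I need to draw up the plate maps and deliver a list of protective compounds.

A microscope can only count the rescue that the culture conditions allow. DMEM with 1% serum can conceal a protectant that works in Neurobasal, even when added at the same moment as peroxide. The pilot is silent on this, because N-acetylcysteine rescues in either medium.

My maps therefore need two arms. One keeps the client's medium. The other goes into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum the day before treatment. If the budget covers just one, I'll choose Neurobasal.

I expect peroxide to hit harder there, so each arm gets its own titration, including doses that kill matching fractions. Each also gets closely spaced compound concentrations, compound-only wells, 1 mM N-acetylcysteine and 5 µM carnosic acid as a medium-sensitive reference. I'll normalize within each arm and test the compound-by-medium interaction.

Support for this is narrow and comes from plate-reader assays, so I'll check the reference by WST-1 and LDH on sister plates. If it fails in Neurobasal, I'll examine its stock and the injury level before releasing any negatives.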